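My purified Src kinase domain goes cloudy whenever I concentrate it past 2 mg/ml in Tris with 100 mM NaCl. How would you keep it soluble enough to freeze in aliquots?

I'd raise the salt and add glycerol before concentrating. A good starting buffer is 20 to 50 mM Tris pH 8.0, 250 mM NaCl, 10% glycerol and 1 mM fresh DTT or 0.5 mM TCEP. Src kinase domain normally tolerates well over 2 mg/ml, so this should be fixable.

These are the causes I'd consider, likeliest first:

- The buffer may be too lean. Besides adding salt and glycerol, check the pH at 4 °C and keep it well above your construct's pI.
- Protein may be piling up at the concentrator membrane. Use a 10 kDa cutoff, spin for five minutes at a time at about 3,000 g in the cold, and mix gently between spins.
- Existing aggregates may be seeding more. Run gel filtration in the new buffer and keep only the monomer peak. Discard any precipitate rather than trying to redissolve it.
- The prep may be heterogeneously phosphorylated or partly misfolded. Check the intact mass and, if you express in E. coli, coexpress YopH and induce at 18 °C.

To tell these apart, concentrate small portions in the old buffer, the new buffer, and the new buffer plus 50 mM each of arginine and glutamate, mixing each regularly. Leave them on ice overnight, spin, and measure the supernatant A280. If even the old buffer stays clear, the concentrator was responsible. If all three cloud, look at the prep itself.

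For structural work, a slight molar excess of an inhibitor such as dasatinib, added while the protein is dilute, often helps, but it rules out activity assays. For assays, you can simply stop at 1 mg/ml, which is about 30 µM and ample.

Before freezing, spin for ten minutes at top speed in a cold microfuge. Snap freeze 20 to 50 µl single-use aliquots in liquid nitrogen and store at −80 °C. Thaw one the next day and check recovery and activity.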